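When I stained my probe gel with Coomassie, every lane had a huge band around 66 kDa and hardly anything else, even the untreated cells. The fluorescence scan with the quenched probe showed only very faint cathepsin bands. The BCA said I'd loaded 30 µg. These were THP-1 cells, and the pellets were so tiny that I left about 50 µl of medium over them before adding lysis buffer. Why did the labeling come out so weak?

You most likely loaded very little cell protein. The 66 kDa band is serum albumin from the medium left over the pellets. Medium with 10% FBS contains roughly 3 to 4 mg/ml protein, so 50 µl adds 150 to 200 µg, whereas a tiny pellet may supply only tens of micrograms. The BCA counted both, so your 30 µg was mostly serum. The labeling itself may have been fine.

For the next attempt, I would make these changes:

- Start with about 1 to 2 million cells per sample, which should give a visible pellet and enough protein for a couple of lanes.
- Spin at 300 to 500 g for 5 minutes and wash twice with 1 ml of cold PBS. You can safely leave 50 µl behind at each wash, because dilution removes the serum. Then spin again briefly and take off the remainder with a fine tip. Point the tube hinges outward so you know where the pellet is.
- Lyse in 30 to 50 µl, clear the lysate and repeat the BCA against a lysis buffer blank. Aim for at least 1 to 2 mg/ml and load 30 µg.
- If you label after lysis, use buffer at about pH 5.5 with fresh DTT, added after taking the BCA aliquot because it interferes with the assay. Leftover medium could also have raised the pH and weakened lysate labeling this time.

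Scan the gel before staining it. The Coomassie should now show many bands down each lane, with no dominant albumin. If it does and the cathepsin signal is still faint, try about 0.5, 1 and 5 µM probe for 1 to 2 hours on live cells, with an E-64d pretreatment control to identify the specific bands. Undifferentiated THP-1 cells have less cathepsin activity than PMA-differentiated ones, which make a good positive control.

I wouldn't try to rescue the current samples by loading more, since the extra albumin will just distort the lanes.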